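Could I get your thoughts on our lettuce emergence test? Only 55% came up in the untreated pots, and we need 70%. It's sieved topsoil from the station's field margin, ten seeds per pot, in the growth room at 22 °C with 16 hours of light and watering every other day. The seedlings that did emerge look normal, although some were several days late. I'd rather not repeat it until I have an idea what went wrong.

I'd suspect the seedbed first, as late but normal seedlings fit surface drying, crusting or deep sowing.

- Sow about 3 to 5 mm deep, cover loosely, water from below and keep the pots covered until emergence.
- Old seed also comes up slowly and patchily, so try a fresh lot.
- Lamps can warm soil above about 25 °C, inducing dormancy in lettuce. Check at midday and aim for 18 to 20 °C.

Before repeating, spend a week germinating 50 seeds on damp paper at 20 °C, alongside covered pots of your soil and of seed compost. Failure on paper implicates the seed, while success everywhere points to watering or sowing. If only your soil fails, change it, since field margins can carry damping-off fungi or herbicide residues.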